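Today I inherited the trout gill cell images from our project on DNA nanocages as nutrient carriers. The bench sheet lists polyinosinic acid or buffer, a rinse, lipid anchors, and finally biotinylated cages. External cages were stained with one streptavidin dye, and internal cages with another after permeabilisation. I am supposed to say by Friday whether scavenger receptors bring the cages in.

The inhibitor went on before the anchors and cages did. That order can reduce attachment despite the lipid tether, so I expect both stains to weaken, and a dim interior alone cannot implicate scavenger receptors.

I will subtract background and express each stain per cell as a fraction of its buffer control. Entry is probably impaired if the internal fraction is much smaller, whereas matching fractions could just mean fewer cages attached. I have no evidence for fish cells, so I will also request a 4 °C binding comparison.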